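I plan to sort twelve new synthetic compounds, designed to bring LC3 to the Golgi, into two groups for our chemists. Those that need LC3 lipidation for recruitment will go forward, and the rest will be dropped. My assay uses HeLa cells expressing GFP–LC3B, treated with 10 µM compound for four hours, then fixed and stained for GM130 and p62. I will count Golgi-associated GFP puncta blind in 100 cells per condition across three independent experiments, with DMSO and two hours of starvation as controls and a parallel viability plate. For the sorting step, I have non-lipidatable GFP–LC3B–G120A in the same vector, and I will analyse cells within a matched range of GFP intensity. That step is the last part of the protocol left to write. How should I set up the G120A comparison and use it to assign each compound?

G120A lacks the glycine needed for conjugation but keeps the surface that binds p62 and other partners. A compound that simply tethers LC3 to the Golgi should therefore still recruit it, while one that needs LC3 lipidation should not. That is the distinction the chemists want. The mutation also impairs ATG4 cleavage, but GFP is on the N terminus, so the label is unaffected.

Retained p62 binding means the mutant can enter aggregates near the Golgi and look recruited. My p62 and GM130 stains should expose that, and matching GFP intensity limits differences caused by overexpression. A diffuse mutant is harder to interpret, and that is the result that would send a compound forward. The mutation removes lipidation from my reporter only. Endogenous LC3 can still gain a lipid anchor, which might help it hold the sites a tethering compound creates and crowd out G120A. Such a compound would look dependent on lipidation even though it could work without it, and neither stain would warn me.

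To remove that risk, I will test both reporters in ATG5 knockout HeLa cells alongside the parental line, after checking that the knockout shows no lipidated LC3 on a blot, even with chloroquine. Each combination will get every compound, starvation and its own DMSO baseline, since p62 aggregates build up in knockouts.

Recruitment of both reporters to the Golgi in knockouts means lipidation is dispensable, so that compound is dropped whatever G120A did in parental cells. Compounds go forward when the normal reporter in parental cells is the only one to respond. Inactive compounds are dropped, and I will report any other pattern as unresolved.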